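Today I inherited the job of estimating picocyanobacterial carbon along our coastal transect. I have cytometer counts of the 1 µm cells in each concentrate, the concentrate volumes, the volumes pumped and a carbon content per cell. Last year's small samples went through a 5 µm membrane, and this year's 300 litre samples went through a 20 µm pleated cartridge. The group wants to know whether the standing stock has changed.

I need recoveries first. Cartridge fibres can trap a third or more of these cells even at 20 µm, mimicking a decline. I will run replicate cultures through both complete rigs at working flow, calculate cells out over cells in (concentration times volume for each), and repeat with seawater at full volume. Only then can I compare years. For future sampling I will try 35 µm pleated polypropylene, which can equal the membrane. Evidence for that rating is thin, so I will go coarser if its measured recovery falls short.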